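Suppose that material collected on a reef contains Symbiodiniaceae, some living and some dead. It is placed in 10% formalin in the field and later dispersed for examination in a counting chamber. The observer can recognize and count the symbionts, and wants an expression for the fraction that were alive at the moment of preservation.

The pairing of Symbiodiniaceae with 10% formalin matters, because cells fixed alive reportedly still exclude trypan blue. Let L living and D dead recognizable cells enter the fixative. If a fraction q of the dead look intact, morphology gives (L + qD)/(L + D), which is too high whenever qD exceeds zero. Five minutes in 0.16% trypan blue after fixation should instead leave L brown and D blue, so brown/(brown + blue) estimates L/(L + D). The premise is only lightly tested, so verify it with identically fixed healthy and heat-killed cells.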